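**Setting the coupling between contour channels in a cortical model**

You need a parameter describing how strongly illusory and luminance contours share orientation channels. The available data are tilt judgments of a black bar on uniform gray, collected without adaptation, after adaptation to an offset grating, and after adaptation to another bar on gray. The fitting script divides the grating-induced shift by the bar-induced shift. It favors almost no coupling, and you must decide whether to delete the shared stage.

Keep the stage for now. Only your denominator was measured with matching adaptor and test backgrounds. A mismatch reduces aftereffects even at constant mean luminance, so the script may be interpreting the loss of the grating as independence between channels.

Collect better input before refitting:

1. Superimpose the bar on an offset-free copy of the grating, preserving line properties, field luminance and aperture. Shift its lines midway between the adaptor's.
2. Check intersections using lines with jittered ends that stop short of the bar. Retain gray and add short orthogonal lines as equally luminous mismatches.
3. In counterbalanced blocks, obtain each background's aftereffect as the adapted minus unadapted 50% point of a logistic fit.
4. Compare backgrounds within observers, then refit using matched-background transfer and a bar-to-bar reference whose backgrounds also match.

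If coupling appears with matching, deleting the stage would build a display effect into the model. Evidence on the size of this gain is sparse, so report how your parameter varies across backgrounds, and avoid reading it as a fraction of shared neurons.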